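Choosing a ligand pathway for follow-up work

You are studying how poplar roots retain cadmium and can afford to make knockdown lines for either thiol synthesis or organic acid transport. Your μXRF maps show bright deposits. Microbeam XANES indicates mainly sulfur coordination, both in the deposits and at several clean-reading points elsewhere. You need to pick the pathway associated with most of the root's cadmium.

Clean microbeam spectra come from places with ample metal, so your points outside the deposits may also be enriched. Both sets can show sulfur while most cadmium sits in dilute tissue, bound differently. Before making lines, measure bulk XANES on matched roots kept frozen. Fit bulk and deposit spectra with identical standards and calibration, and compare them. If they agree, pursue thiols. If they differ, check for preparation artifacts, then follow the ligand class dominating the bulk. Collecting more clean-reading points cannot settle the choice.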